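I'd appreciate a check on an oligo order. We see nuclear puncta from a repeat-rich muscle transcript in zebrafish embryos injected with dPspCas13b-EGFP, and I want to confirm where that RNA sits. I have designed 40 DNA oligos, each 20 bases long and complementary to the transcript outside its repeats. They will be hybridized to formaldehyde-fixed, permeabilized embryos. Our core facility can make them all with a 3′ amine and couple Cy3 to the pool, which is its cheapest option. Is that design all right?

Yes, order them with the 3′ label. Dye position becomes a concern when the oligo is a Cas13 guide, because the protein has to recognize a direct repeat at one end. For PspCas13b that is the 3′ end, where Cy3 can prevent labeling. Your oligos are DNA probes hybridized in fixed tissue. They find the transcript by base pairing alone, with no direct repeat and no protein to load, so either end will serve.

Have the core couple Cy3 NHS ester to the pooled amines and purify by HPLC to remove free dye and unlabeled oligos. No stabilizing chemistry is needed. Hybridize and wash using your normal single-molecule FISH protocol, checking that EGFP survives the treatment. If it doesn't, detect it with an antibody.

Include a no-probe sample for autofluorescence, and use tissue that lacks the transcript to judge nonspecific binding. Register the two channels with multicolor beads, exclude large nucleolar aggregates, and measure the fraction of nuclear EGFP puncta that coincide with a FISH spot.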